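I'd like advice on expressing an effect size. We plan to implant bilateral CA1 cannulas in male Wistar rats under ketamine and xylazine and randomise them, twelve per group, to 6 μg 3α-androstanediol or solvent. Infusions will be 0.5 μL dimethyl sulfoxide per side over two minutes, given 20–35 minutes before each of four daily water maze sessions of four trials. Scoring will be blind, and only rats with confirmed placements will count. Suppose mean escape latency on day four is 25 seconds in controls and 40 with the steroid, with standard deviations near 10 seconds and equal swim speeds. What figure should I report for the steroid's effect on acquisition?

Your comparison depends on the groups differing only in the steroid. Cannulation and four infusions of dimethyl sulfoxide can injure CA1 and slow learning, but both groups receive the same surgery, solvent, volume and handling. That shared cost would fail to cancel if it pushed animals towards the trial time limit or greatly changed their sensitivity to the steroid. Controls reaching the platform in 25 seconds are evidently learning, with ample room to show impairment, and nothing suggests an interaction large enough to create a 15-second gap. The baseline may be somewhat slower than in intact rats, but it is the right comparator.

Dosing before each session could also affect performance as well as learning. Equal swim speeds argue against appreciable sedation or motor impairment, though a drug-free probe would help if you want to claim a lasting memory deficit.

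Report that the steroid lengthened day-four escape latency by 15 seconds relative to vehicle (40 versus 25), with a 95% confidence interval of roughly 6.5–23.5 seconds if twelve rats per group remain after histology. That is a 60% increase, or a Cohen's d of about 1.5 (Hedges' g about 1.45). Describe it as impaired acquisition performance, and show the four-day learning curves alongside it.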